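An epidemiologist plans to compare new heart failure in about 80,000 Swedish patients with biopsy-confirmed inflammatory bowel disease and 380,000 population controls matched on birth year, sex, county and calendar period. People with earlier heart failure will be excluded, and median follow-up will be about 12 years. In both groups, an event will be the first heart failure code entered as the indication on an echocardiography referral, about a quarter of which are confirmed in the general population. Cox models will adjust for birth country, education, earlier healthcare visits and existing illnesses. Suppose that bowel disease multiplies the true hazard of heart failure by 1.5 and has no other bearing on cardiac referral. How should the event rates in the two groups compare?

The comparison depends on what the counted event represents. A code entered as the indication for echocardiography usually records a suspicion awaiting a test. With only a quarter confirmed, about three of every four control events are not heart failure. Such errors would matter little if they were a small minority, but here they dominate the outcome.

Using the same definition in both groups does not make them cancel. Missing an equal fraction of true cases would preserve a ratio, whereas adding an equal rate of false cases pulls it towards one. Since bowel disease has no other bearing on referral, the false-event rate should be about the same in both groups.

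For a given amount of follow-up, suppose controls generate 100 events, of which 25 are true and 75 false. Patients would generate 37.5 true events and the same 75 false ones, totalling 112.5. The ratio is therefore 0.25 × 1.5 + 0.75, or 1.125. This is approximate, because an early false code ends follow-up before any later true disease. Matching and adjustment cannot remove the dilution, and the large cohort will simply estimate the diluted figure precisely.

The recorded rate should be only about 12 to 13% higher with bowel disease, giving a hazard ratio near 1.1 instead of 1.5. It will probably be statistically significant, yet show only a quarter of the true relative excess. Recovering something near 1.5 requires confirmed heart failure as the outcome, such as a validated primary discharge or specialist diagnosis, or referrals linked to their diagnostic conclusions.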